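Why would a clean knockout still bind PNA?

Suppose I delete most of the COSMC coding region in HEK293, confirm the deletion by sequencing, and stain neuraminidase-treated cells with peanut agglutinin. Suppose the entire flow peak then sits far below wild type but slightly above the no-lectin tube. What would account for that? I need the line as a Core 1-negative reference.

That shift occurs in correctly edited HEK293 cells. It depends on COSMC2, a COSMC homolog once assumed to be a pseudogene, and disappears when both genes are knocked out. COSMC2 probably serves as a poor substitute chaperone for the synthase C1GALT1, letting some real Core 1 through. Your deletion therefore cannot justify calling the cells Core 1-free or the shift background.

For your negative reference, either disrupt C1GALT1 or add a COSMC2 knockout, using guides and genotyping primers that discriminate between the homologs.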